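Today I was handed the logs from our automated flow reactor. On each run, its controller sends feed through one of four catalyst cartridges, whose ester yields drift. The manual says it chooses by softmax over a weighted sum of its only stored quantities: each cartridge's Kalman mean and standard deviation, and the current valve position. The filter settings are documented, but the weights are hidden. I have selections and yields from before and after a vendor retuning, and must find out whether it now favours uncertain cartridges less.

I should fit the standard Kalman model with an uncertainty bonus and a previous-choice bonus, then compare the weights across the retuning.

Would one step of repetition be enough? With people or animals I would doubt it, since they can favour options chosen several trials ago regardless of outcome. That looks like avoiding uncertainty, and a change in it can cover up a change in exploration unless a decaying choice trace is included. But this controller stores only its filter estimates and where the valve sits. Older selections act solely through the filter, which I can reconstruct. It has nowhere to keep a longer habit, so the ordinary model matches the machine.

First, I will replay the logs through the documented filter, respecting any resets, to get each cartridge's mean μ and standard deviation σ just before every selection.

Second, I will set V to 1 for the cartridge that the valve already points to and 0 for the others.

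Third, I will fit P(i) ∝ exp[β(μ_i + φσ_i + ρV_i)] by maximum likelihood, with separate β, φ and ρ for each period. The vendor may have adjusted randomness or reluctance to switch as well as the uncertainty weight, so all three must be free. With one controller, I need no hierarchy.

Fourth, I will simulate logs of the same length with known weights and refit them, to see whether I have enough runs to distinguish a change in φ from one in β or ρ.

Fifth, I will check that the fitted controller reproduces the logged switching rates and the gaps between visits to each cartridge.

Finally, I will report φ after retuning minus φ before, with a 95% interval. A clearly negative difference means that the controller now gives uncertainty less weight relative to yield.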